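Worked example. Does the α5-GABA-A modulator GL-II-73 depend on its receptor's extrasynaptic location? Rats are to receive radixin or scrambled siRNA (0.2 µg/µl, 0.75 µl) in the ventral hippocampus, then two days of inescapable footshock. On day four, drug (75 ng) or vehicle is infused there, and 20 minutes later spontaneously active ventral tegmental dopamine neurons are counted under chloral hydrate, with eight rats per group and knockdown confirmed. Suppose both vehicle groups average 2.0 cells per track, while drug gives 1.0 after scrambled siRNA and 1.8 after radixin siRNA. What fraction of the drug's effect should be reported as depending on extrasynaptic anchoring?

Your matching vehicle groups make the comparison straightforward. The drug removes 1.0 cell per track after scrambled siRNA and 0.2 after radixin siRNA, so 0.8 of the original 1.0 is lost. Knockdown has not shifted the baseline, and both groups have the same room to fall.

I did consider whether removing the anchor might destroy the receptors instead of moving them. To explain the result alone, that would need a large loss of surface α5, roughly 80% if the response scales with receptor number. Radixin tethers these receptors to actin outside synapses, and releasing it is understood to let them diffuse in the membrane and enter synapses, with surface numbers largely preserved. Wholesale loss within these few days is therefore unlikely. Your unchanged vehicle baseline is compatible with that, although it is weak evidence in already stressed animals. A surface α5 measurement would be useful support, but the calculation need not wait for it.

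Dose and timing also look adequate. With a molecular weight near 400, 75 ng is about 0.2 nmol, giving roughly 20 μM even if spread through 10 μL of tissue, so the drug is unlikely to be limiting locally. It may decline during an hour or two of electrode tracks, but it should do so equally in both groups, and the scrambled group shows that enough remains to act. About three days is a reasonable interval for siRNA, and you have confirmed the knockdown.

Report that about 80% of the drug's effect depends on radixin-mediated extrasynaptic anchoring, calculated as (1.0 − 0.2)/1.0, with the uncertainty from the siRNA-by-drug interaction. The remaining 20% need not be independent of anchoring, since it could reflect residual radixin or sampling noise.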